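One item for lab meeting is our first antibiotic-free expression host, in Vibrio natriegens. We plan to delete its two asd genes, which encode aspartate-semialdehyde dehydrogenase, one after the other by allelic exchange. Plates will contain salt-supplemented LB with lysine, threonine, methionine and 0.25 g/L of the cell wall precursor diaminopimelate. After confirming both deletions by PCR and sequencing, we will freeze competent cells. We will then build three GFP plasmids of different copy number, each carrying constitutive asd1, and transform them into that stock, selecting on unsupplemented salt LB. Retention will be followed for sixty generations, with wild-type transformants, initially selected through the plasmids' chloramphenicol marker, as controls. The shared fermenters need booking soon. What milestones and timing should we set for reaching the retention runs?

My first instinct is to allow two weeks per deletion, two for plasmids and one for transformation. That schedule hangs on a plasmid-free double mutant growing, so I need to examine that assumption.

Losing Asd removes the route to lysine, threonine, methionine and diaminopimelate, and all four are supplied. LB lacks diaminopimelate, so the later selection should work. Cross-feeding could flatter retention, but cells without asd should mostly lyse, and I doubt that would hold up construction.

But does diaminopimelate in the plate reach the cytoplasm fast enough? I know supplementation rescues E. coli and some other vibrios, but nothing here establishes it for this exceptionally fast grower. If uptake is inadequate, the second exchange will return only colonies that kept the gene. That looks exactly like inefficient recombination or poor counterselection, and we could spend a month repeating it. Success with the first deletion would tell me little, since the other gene can cover for it.

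What would separate those explanations is attempting the second deletion with asd1 already supplied on a plasmid. Getting deletions only in complemented cells would point to failed chemical rescue. We are building those plasmids anyway, so moving them forward costs little, and this route directly yields the strains we need. Their inserts should exclude the deletion's homology arms so that exchange stays on the chromosome.

I would have the plasmids and first deletion verified by week three. During weeks four to six, we attempt the second deletion in each of the three plasmid carriers, alongside the plasmid-free strain on supplemented plates. Week seven covers sequencing, growth without supplements, wild-type controls and freezing. If the empty host grows well, we also get our competent stock.

I cannot say rescue will fail, but the risk is too substantial to hang a booking on. I will propose building the plasmids first and reserving the fermenters for weeks nine and ten, with the slot confirmed at week six once PCR shows double deletions.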